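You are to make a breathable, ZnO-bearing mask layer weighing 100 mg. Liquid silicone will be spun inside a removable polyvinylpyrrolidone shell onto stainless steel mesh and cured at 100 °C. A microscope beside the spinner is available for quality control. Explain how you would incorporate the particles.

Model answer: Heat damage to the support is no concern, since steel easily tolerates 100 °C. More troubling is that quality would be judged before the product has passed its last hurdle, so later losses go uncounted. In hot conditions, many mosquitoes with malaria cysts in the gut never acquire parasites in their salivary glands.

Fresh fibers are a similarly incomplete promise, because the shell supports them whether or not the core will set. Microscopy could pass a layer through which nobody could breathe.

In this system, putting ZnO in the shell can give normal-looking fibers that become a nearly airtight film, for reasons still unproven. I would spin without particles, cure for 24 hours and rinse three times in ethanol. I would then immerse the supported mat in 40 mL of isopropanol containing 14 mg of ZnO, graft at 365 nm and 5 mW/cm² for two hours, rinse, dry and measure airflow.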